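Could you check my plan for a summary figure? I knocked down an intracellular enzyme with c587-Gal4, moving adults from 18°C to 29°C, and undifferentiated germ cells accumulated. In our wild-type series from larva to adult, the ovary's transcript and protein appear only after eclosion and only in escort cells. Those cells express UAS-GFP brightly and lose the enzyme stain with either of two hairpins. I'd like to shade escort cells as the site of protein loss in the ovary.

Go ahead and shade the escort cells. A reporter gives too small a map when neighboring cells make the target and receive enough hairpin to lose it without turning green. With c587, that commonly means adding cap cells to the escort and early follicle cells, even after rearing at 18°C. Your developmental series, however, shows that cap cells and their precursors never make this enzyme. Any hairpin they receive has no target to remove.

For the figure, place control and knockdown germaria side by side, using the same imaging settings and the temperature schedule that produced the phenotype. Report the fraction remaining as background-subtracted escort cell intensity in the knockdown divided by the corresponding control value. Show the undifferentiated germ cell counts separately for each hairpin, alongside the driver-only control.

In the cartoon, color escort cells as depleted and label the other ovarian cells as not expressing the enzyme. Your results support the straightforward reading that escort cells need it to promote germ cell differentiation, and you don't need another driver to exclude cap cells.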